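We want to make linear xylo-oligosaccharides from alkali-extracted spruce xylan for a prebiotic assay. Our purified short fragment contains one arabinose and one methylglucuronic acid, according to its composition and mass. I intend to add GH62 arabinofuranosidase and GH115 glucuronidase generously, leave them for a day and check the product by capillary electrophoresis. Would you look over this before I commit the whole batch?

Run a small pilot, because composition does not tell you how far apart those side chains sit. On consecutive xyloses, they can block both GH62 and GH115 despite a generous dose. One bare xylose between them can be enough to allow cleavage.

1. Prepare separate GH62, GH51, GH115 and enzyme-free tubes. Include activity controls with isolated side chains.
2. Judge shifts against the enzyme-free sample, since branching distorts apparent size.
3. If GH62 and GH115 each cut, keep your recipe. If only GH51 cuts, suspect adjacent decorations. Use GH51 first, then test whether GH115 accepts its product.
4. If neither arabinofuranosidase cuts, test for a xylose cap with a suitable GH3 xylosidase, which could itself be hindered.
5. Scale up once the final product migrates with the expected linear standard. Use NMR or tandem mass spectrometry if you need the original positions.

The evidence comes from a few enzymes on grass xylan fragments, and results elsewhere are mixed. Check your preparations against known spaced and adjacent substrates during the pilot.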